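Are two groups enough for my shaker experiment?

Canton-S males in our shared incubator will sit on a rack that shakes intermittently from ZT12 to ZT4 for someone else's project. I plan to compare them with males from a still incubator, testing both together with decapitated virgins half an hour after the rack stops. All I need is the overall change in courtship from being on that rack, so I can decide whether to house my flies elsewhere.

Yes. Extra controls matter when you want to separate prolonged sleep loss from the amount of shaking. You would then add males given the same total over a shorter window ending at the same time. You only need the net effect, and undisturbed males measure that whatever its cause.

Nor will your schedule hide the effect. ZT12-ZT0 shaking leaves courtship roughly intact, but yours lasts 16 hours, which severely impairs it. Run your two groups side by side, and use the difference to decide on housing.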